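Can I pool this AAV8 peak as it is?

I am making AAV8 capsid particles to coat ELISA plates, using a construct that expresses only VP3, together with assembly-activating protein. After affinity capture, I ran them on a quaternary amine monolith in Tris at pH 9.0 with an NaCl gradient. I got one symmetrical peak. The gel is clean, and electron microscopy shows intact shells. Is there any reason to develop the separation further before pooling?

You can go ahead and pool it.

A single AAV8 peak deserves suspicion when the capsids contain VP1 and you want the best transduction per genome. Some such particles expose VP1's negatively charged unique region. They largely hide in the main peak in magnesium-free buffer, and 10 mM MgCl₂ brings them out as a later peak that can be discarded.

Your construct makes only VP3, however. The VP1-unique region is absent from your particles, so that subpopulation cannot form. Screening magnesium concentrations to find it would use up material for no benefit.

Collect the body of the peak, leaving out any edge fractions that show contaminants on the gel. Bring the pool to neutral pH promptly, exchange it into your usual storage buffer, and measure its concentration. Then run an ordinary coating titration with an antibody that recognizes assembled AAV8 capsids. With a clean gel and intact shells, the straightforward reading of your chromatogram is reasonable, and the preparation is ready for ELISA development.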